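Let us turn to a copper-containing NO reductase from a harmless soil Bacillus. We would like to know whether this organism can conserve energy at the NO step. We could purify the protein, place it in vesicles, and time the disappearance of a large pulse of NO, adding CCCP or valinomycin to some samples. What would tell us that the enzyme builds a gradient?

An enzyme working against its own gradient speeds up when you remove it. But simply dividing two starting rates assumes that nothing else affects the comparison.

Consider one quinol-dependent relative. In vesicles, abundant NO visibly inhibits it only after the gradient is gone, so starting rates undersell the acceleration. The cytochrome c-dependent relative is inhibited by NO too, though not only when uncoupled. We must therefore learn our copper enzyme's pattern. Follow separate coupled and uncoupled samples until the NO runs out, find the concentration giving the highest rate, and calculate uncoupled over coupled there.

Which ionophore? The quinol enzyme loses activity to valinomycin in detergent, but none to CCCP. The evidence is narrow, and both accelerate it similarly in vesicles, so whether valinomycin hides a small effect, or touches other reductases, is open. Before making vesicles, test each at its working dose on our solubilised protein against untreated and solvent samples.

We will still need to exclude leaks and a gradient made by the donor. For all those runs, we take an ionophore that left our protein's rate untouched.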